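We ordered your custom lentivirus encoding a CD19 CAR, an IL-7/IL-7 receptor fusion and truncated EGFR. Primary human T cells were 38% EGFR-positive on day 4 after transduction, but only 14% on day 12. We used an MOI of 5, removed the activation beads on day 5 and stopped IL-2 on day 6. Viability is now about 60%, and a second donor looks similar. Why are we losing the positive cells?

My best bet is that day 4 overestimated stable transduction, and that the IL-7 fusion is providing too little support after IL-2 withdrawal. Early EGFR staining can include protein carried in with the virus and expression from unintegrated vector, both of which fade. A working fusion should enrich positive cells without IL-2, while an inactive one would explain the viability but not, by itself, the falling percentage. Two similar donors point to the construct or protocol.

The next possibility is that positive cells are dying from tonic CAR signaling, compounded by bead stimulation or residual CD19-positive B cells. Look for more Annexin V, PD-1 and CD25 in the EGFR-positive fraction. If you find that, use purified T cells, remove the beads on day 3 and try a lower MOI. Less likely, the cells are still there but expression from this long cassette has faded, which would call for a different promoter or gene order.

To separate these, split your next transduction on day 6 into no cytokine, IL-2 at 100 U/mL, and IL-7 plus IL-15 at 10 ng/mL each, with untransduced controls. Keep cells at 0.5 to 1 million per mL, and record absolute positive counts every two or three days, staining for both CAR and EGFR. An early drop that plateaus in every arm suggests transient expression, rescue by cytokines suggests inadequate fusion activity, and continued loss despite cytokines suggests toxicity or silencing. Substantial vector copies in sorted EGFR-negative cells after day 10 would favor silencing.

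With your current cells, rest an aliquot without cytokine overnight and measure pSTAT5, using a 15-minute IL-7 pulse as the positive control. Unstimulated EGFR-positive cells should sit clearly above untransduced cells. Return the remainder to IL-7 and IL-15 now, and enrich for EGFR once they recover.

If the fusion shows no activity, send us the lot number and flow plots so we can review the construct and titer before you use more donor material.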